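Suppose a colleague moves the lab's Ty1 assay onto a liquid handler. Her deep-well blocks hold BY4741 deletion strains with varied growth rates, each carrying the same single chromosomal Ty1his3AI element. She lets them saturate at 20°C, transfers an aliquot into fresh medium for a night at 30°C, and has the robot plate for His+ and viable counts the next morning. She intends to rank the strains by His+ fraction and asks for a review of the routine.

Plate directly from the 20°C cultures while they are in mid-exponential phase. The present routine includes two stages that can distort the ranking. By early stationary phase, apparent rates can be around one sixth of their exponential values, and a night of regrowth at 30°C can lower the His+ fraction substantially. The mechanism is unresolved, and she cannot assume that every deletion loses the same proportion.

She should seed the wells at 5,000 cells/mL and group strains into blocks by growth speed, with the parent in every block. Growth should be monitored, since the usual two days in rich medium may differ in deep wells. The robot should sample each well at a common mid-exponential density, returning later for slow strains, and make selective and viable platings at once. Larger samples will compensate for the thinner cultures. The output file should list phase and doublings beside every frequency.

This makes growth histories comparable, though it does not establish true insertion rates. She should remove the overnight transfer and schedule sampling by density before ranking anything.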